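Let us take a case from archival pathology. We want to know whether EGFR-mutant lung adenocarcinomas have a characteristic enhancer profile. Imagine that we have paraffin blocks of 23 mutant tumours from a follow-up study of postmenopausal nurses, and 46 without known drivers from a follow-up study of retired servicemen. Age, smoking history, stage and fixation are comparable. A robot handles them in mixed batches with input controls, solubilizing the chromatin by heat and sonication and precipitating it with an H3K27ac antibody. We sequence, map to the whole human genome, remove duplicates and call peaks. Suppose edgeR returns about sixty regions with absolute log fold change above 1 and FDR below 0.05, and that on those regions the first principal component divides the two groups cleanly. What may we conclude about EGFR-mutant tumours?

I picture an acetylated nucleosome in one of these tumours. It waits after resection, perhaps losing some acetylation, then is fixed, stored, heated and captured. With comparable fixation and mixed batches, I doubt that this journey alone would divide the groups cleanly.

But whose cell did it start in? The postmenopausal nurses are women, and the servicemen are men. If my nucleosome sits on Y, it can only come from the driver-negative group. If it marks active XIST, it belongs to the mutant group, and at a gene escaping X inactivation it tends to be more abundant there. Whole-genome mapping retains all these signals, and calling peaks against input doesn't remove them. Many would easily exceed twofold, and they could plausibly supply dozens of regions, much or all of my sixty.

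The principal component doesn't reassure me either, because I calculated it from regions selected for separating these groups.

I can't conclude that EGFR-mutant tumours have a characteristic enhancer profile. Genotype is completely confounded with sex, which is the likeliest cause of the split. I would locate the sixty regions and rerun without X and Y, expecting the list to shrink sharply. Autosomal survivors could still reflect sex or cohort, which no covariate can disentangle here, so I would need mutant and driver-negative tumours from same-sex patients in one source population.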